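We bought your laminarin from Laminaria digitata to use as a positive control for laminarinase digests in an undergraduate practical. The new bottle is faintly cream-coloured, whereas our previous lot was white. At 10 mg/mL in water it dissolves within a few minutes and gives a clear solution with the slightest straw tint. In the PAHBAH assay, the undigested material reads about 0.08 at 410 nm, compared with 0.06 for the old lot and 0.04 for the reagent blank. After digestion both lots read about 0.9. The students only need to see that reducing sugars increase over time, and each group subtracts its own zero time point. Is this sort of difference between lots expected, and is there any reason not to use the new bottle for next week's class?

Yes, that is normal variation between lots, and the new bottle is fine for next week's class. Laminarin is extracted from seaweed, so small differences in colour and chain length are expected.

- The cream colour and faint straw tint are harmless, and the quick, clear dissolution is what you want.
- The extra 0.02 in background is only about 2% of the digested reading, and it drops out when students subtract their zero time point.
- Both lots reach about 0.9, so the increase will be just as easy to see.

You can keep your protocol as it is. Make the stock fresh or freeze it in aliquots, since microbes grow readily on laminarin solutions.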